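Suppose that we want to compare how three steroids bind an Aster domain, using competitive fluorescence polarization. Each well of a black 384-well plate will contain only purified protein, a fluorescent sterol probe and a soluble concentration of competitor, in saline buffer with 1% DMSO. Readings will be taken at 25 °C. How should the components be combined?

The customary first step is to incubate protein with competitor. With hydrophobic ligands, this can mislead if a later addition supplies a phase into which they escape. In liposome assays, steroid-pretreated Aster domains pause before transferring rapidly, probably as the steroid enters the bilayers, so early rates exaggerate inhibition.

That explanation requires membranes, and these wells have none. The only competition is between steroid and probe for the protein, which is what we wish to measure.

We therefore proceed in the ordinary way. Incubate protein with a dilution series of each steroid, add probe, and read once polarization is steady. Compare the displacement curves at the same protein and probe concentrations.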